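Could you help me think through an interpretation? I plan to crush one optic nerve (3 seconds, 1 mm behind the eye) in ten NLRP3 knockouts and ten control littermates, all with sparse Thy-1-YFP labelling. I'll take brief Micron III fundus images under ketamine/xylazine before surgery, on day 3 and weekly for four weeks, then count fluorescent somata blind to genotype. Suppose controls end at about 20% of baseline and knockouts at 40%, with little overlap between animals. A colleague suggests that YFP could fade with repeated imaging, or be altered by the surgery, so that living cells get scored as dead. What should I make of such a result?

Let's write the measurement on the board: visible cells at four weeks divided by visible cells in the same eye before surgery. That equals true survival multiplied by the fraction of survivors we can still see. Dividing by baseline removes differences in initial labelling, and comparing genotypes removes any proportional loss of visibility that they share.

We can take bleaching first. The exposures are brief and days apart, living cells keep making YFP, and both groups receive the same light. Any effect should be small and shared. Clouding of the lens under anaesthesia should likewise affect both groups, and we would see it as blur across the image.

Injury is the better objection, because damaged ganglion cells can turn down Thy-1 expression. If the knockout softened that response, the error would not cancel. So how large would it have to be? If both groups really retained 40%, half the living labelled cells in controls would have to be invisible while essentially all those in knockouts remained visible. But sparsely labelled somata are bright against a dark background and can dim considerably before we lose them. Moreover, about 20% survival a month after a crush this close to the eye is already in the expected range for real cell death, so we have little reason to suspect a large hidden population in controls. Dimming could affect the day 3 count or shift the final percentages somewhat, but it is unlikely to create this separation.

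We should read the result as protection: losing NLRP3 roughly doubles the survival of labelled ganglion cells at four weeks. That applies to the labelled subset, and it does not establish preserved vision or permanent rescue. Staining the final flat mounts for RBPMS and with an anti-GFP antibody would answer your colleague directly, and we should expect it to confirm the difference.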